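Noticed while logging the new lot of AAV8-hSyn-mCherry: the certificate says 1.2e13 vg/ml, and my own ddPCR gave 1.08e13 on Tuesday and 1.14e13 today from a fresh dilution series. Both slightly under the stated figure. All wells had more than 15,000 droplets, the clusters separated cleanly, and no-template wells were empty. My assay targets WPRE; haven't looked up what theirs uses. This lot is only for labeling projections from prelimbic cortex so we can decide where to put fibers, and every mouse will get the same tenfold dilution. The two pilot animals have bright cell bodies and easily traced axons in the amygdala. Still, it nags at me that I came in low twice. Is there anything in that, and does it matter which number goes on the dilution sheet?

Nothing is wrong. Your readings are 10% and 5% below the certificate, which is very good agreement between labs, whatever their assay targets. Even with no bias, two readings land on the same side half the time.

Either number would do for this tracing, and your pilots show that the dilution works. For the sheet:

- Use the certificate's 1.2e13 vg/ml, giving 1.2e12 after dilution, unless your lab routinely uses in-house titers.
- Note your mean of 1.11e13 (WPRE ddPCR, two runs) beside it, with the lot number.

There's no need for a third run, so go ahead with the tenfold dilution.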